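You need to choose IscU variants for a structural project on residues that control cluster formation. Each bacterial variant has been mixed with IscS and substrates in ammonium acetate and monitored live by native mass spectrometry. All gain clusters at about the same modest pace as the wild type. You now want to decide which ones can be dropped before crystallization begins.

Remeasure the panel in 200 mM ammonium formate at pH 8.0 before discarding anything. Acetate inhibits IscS, so every variant may have been waiting for sulfur, concealing the defects you hope to study. Adding enzyme is a poor fix because sulfur adducts accumulate. Since formate also falls short of Tris/NaCl, begin by following each variant anaerobically at 456 nm in both media. Divide the initial slopes to gauge the remaining inhibition, and see whether the ranking holds. Shortlist variants whose differences appear in both optical assays and the new spectra.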